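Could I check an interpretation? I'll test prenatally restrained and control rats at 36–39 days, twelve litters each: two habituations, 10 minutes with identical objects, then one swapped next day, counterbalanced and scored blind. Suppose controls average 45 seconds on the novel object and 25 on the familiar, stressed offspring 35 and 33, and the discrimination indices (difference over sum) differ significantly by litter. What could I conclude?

Taking the group means, the control index is 20/70, or about 0.29, and the stressed index is 2/68, or about 0.03. Controls clearly favour the new object, while stressed offspring divide their time almost evenly.

My first thought with prenatal stress is that the rats might be too anxious or inactive to investigate much, which could make the index unreliable and resemble forgetting. For that to explain the result, they would need to spend appreciably less time with the objects. But the totals are 70 and 68 seconds, practically identical and ample for measuring a preference. They are exploring just as much and distributing that time differently, so I would let that worry go.

Counterbalancing takes care of object and side preferences, blind scoring protects the timings, and litter is the right unit because the treatment was given to the mother. I would report total exploration beside the indices and test each group's index against zero, using litter means. The task won't separate encoding from consolidation or retrieval, so keep the claim at the level of recognition.

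You could conclude that prenatal restraint impairs novel object recognition at a one-day delay in these juvenile rats. Controls discriminate, stressed offspring perform close to chance, and the difference is consistent with a recognition memory deficit that reduced exploration at test does not explain.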